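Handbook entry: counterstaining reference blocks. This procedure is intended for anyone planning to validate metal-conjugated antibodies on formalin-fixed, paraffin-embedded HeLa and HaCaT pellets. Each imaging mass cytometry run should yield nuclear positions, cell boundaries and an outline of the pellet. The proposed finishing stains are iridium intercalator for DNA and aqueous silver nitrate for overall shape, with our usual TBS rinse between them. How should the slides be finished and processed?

1. **Leave silver off any section stained with iridium.** In these preparations, iridium followed by TBS and five minutes of 10 µM silver nitrate produces flakes containing both metals, which can be mistaken for sample. Silver probably precipitates with the intercalator, though chloride from TBS could instead precipitate silver that then traps iridium. Omission prevents the flakes in either case.

2. **Apply iridium as usual.** It cannot form the mixed flakes without silver, so this step needs no change.

3. **Make a boundary image.** Choose well-stained cytoplasmic and membrane channels. For each, calculate (intensity − 0.5th percentile) / (99.5th percentile − 0.5th percentile), clip to 0–1, and then average the channels. Scaling stops the brightest antibody from dominating.

4. **Segment with that image and a nuclear channel.** Before using the composite as a pellet outline, confirm that it covers the pellet, because it shows only what the antibodies stain.

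5. **If a project requires silver, run four adjacent sections first.** Use iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. Flakes in either single-stain section show that the pairing is not the only problem. Water washing is the first remedy to try, and is accepted only if flakes form with TBS and disappear with water.

6. **Inspect silver and iridium as an overlay.** Look for flakes shared by the two channels. Silver still fills cells and iridium still correlates highly with histone H3 on affected slides, so neither observation clears a stain.

7. **Keep pellet slides that already carry both stains.** Their antibody patterns remain as expected, and iridium still shows nuclei alongside the flakes. Give no biological meaning to per-cell silver–iridium correlation, which probably comes from the deposits. Take boundaries on these slides from steps 3 and 4, and stain new ones without silver.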